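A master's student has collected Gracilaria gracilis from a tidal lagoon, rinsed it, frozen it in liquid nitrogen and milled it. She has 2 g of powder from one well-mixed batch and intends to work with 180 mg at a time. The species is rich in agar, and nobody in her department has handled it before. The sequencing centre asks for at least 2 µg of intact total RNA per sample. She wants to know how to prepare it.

**Question 1. Which extraction should she try first, and why?**

She should choose rapid guanidine lysis and a silica column. The agar makes CTAB with lithium chloride look safer, but in this group of seaweeds it typically recovers no more than about a quarter as much, often with poorer integrity, so she could miss her target. Specialist kits for polysaccharide-rich plants can also yield very little. CTAB is mainly useful for browns, which are loaded with phenolics and alginate. Reds have fewer interfering compounds, so the likely priority is to inactivate RNases at once and keep handling short.

**Question 2. What does she do at the bench?**

A standard plant RNA column kit will serve. Alternatively, she vortexes the frozen powder for one minute with 0.5 mL of buffer containing 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. After five minutes at 15,000 g at room temperature, she takes the clear supernatant and mixes in an equal volume of absolute ethanol. This goes through a silica RNA column at 8,000 g for one minute. One 400 µL wash with 3 M sodium acetate and two 500 µL washes with 70% ethanol follow, each spun the same way. She dries the membrane for five minutes at 13,000 g, elutes with 20 µL of water, and applies DNase before any expression work.

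**Question 3. How does she know that it suits her material?**

She extracts three portions of her batch, because the advice rests on only a few species and can shift with season or condition. She looks for sufficient RNA, a 28S/18S ratio of at least 1.0, and absorbance ratios close to 2, which are unreliable under roughly 80 ng/µL. If several methods yield enough, integrity decides. She should not assume the outcome holds for every red: a carrageenan producer such as Chondrus may do better with CTAB and needs both chemistries tried.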